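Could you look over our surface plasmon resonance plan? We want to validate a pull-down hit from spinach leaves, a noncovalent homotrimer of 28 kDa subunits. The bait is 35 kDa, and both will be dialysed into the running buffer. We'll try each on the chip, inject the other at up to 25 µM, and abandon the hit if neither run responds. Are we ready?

Buffer mismatch is what most people would query at those concentrations, but your dialysis deals with it. I'd think more about offering the target only as a complex. Molecules in contact hide parts of each other, and a probe for those parts finds nothing. In cell staining, an antibody can seemingly overlook an enzyme's precursor in vesicles, possibly because a partner or fold hides its site.

Your extract may contain loose subunits that the bait grips by a face enclosed in the purified trimer. Both runs would then be falsely negative.

That happens with at least one homodimer, whose monomer alone binds, apparently at the interface. For your trimer it's only a possibility, but check before giving up. Couple it lightly, aiming for one tether per molecule, and record the response. If the intact runs fail, try 30–60 seconds of 10 mM glycine, moving from pH 3 toward pH 2. A dimer's signal should halve, and yours should settle at a third. Then inject bait again, with an unrelated analyte to expose any acid-induced stickiness. Abandon the hit only if you reach that plateau and the bait still doesn't bind.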